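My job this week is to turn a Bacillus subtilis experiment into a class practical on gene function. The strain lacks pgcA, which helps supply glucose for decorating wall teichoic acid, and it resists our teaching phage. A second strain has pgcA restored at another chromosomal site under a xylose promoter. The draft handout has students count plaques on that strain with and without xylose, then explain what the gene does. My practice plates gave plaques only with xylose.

The handout changes two things at once, because xylose is both a switch and a sugar. I do not know whether it can suppress this defect, and neither a pathway diagram nor a bulk wall assay would rule that out.

I will add the mutant carrying an empty cassette, and plate it beside the parent and restored strain, with and without xylose. Students can credit pgcA if that control stays resistant on xylose. If it plaques as well as the restored strain, I will rebuild the construct with the native promoter.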